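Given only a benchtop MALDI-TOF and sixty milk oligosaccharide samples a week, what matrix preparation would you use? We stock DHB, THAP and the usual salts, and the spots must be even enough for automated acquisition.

I'd use sodium-doped DHB, recrystallized with ethanol to make it even enough for automation.

1. Remove fat and protein, then desalt on graphitized carbon, which also reduces lactose.
2. Prepare 10 mg/mL DHB in 50% acetonitrile with 1 mM NaCl.
3. Mix 1:1 with sample, spot 1 µL in triplicate and dry.
4. Add about 0.3 µL ethanol per spot and let it dry again.
5. Acquire sodium adducts in positive mode, summing about 1,000 shots over 20 or more positions, with a pooled milk control on each plate.

For sialylated oligosaccharides, which shed sialic acid in DHB, make separate spots using 10 mg/mL THAP in 1:1 acetonitrile and 20 mM diammonium citrate. Vacuum dry these for finer crystals and run in negative linear mode, if available.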